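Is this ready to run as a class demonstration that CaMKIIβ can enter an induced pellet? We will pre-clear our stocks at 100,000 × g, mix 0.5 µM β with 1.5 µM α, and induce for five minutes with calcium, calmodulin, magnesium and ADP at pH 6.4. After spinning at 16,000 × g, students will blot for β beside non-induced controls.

Old aggregates would be the usual worry, but your pre-clearing removes those.

More interesting is that you are following one protein with a setting established for another. That can hide a response whenever the newcomer's signal falls below what the setting can collect. Induced clusters of β alone do largely escape 16,000 × g, probably because they are smaller or less dense, and need 100,000 × g to show clearly.

Your β, however, has 1.5 µM α for company. In that mixture it pellets detectably at the ordinary force, and you are claiming nothing about β alone. Go ahead at 16,000 × g with those concentrations. Have students calculate pellet divided by pellet plus supernatant, and compare the induced and control fractions.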